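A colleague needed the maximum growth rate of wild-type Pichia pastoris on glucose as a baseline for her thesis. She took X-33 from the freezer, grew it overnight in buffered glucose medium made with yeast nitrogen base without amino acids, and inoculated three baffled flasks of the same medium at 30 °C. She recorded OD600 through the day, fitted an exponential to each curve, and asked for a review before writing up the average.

Most people would check the fits and approve the average, since X-33 is sold as wild type. But even a perfect fit may be measuring how fast these cells make histidine. X-33 has a defective His4 (C557G), which permits growth without histidine but slows it.

She should repeat the experiment with Y-11430 (CBS7435), the unmutagenized ancestor, because her thesis needs a wild-type value. X-33 inherited over 70 other mutations from GS115, and no supplement removes them.

To obtain the maximum for X-33 as well, she should add filter-sterilized L-histidine to both the overnight culture and the flasks, starting at 40 mg/L for 5 g/L glucose. Replicates at 0, 40 and 80 mg/L, read hourly, will show whether that is enough. The rate µ is the slope of ln(OD) against time in exponential phase, and the dose is adequate when doubling it leaves µ unchanged.

The size of her original underestimate is uncertain, but she can calculate it as 1 − µ(without)/µ(with). Each reported rate should name its strain and supplement.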